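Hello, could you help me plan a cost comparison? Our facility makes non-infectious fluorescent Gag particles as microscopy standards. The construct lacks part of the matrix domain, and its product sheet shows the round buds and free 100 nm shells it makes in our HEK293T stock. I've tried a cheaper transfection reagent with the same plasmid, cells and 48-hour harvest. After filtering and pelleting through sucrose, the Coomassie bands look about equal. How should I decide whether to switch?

Your pellet assay is suitable for this decision. The deletion caught my eye, because an untested Gag mutant can produce a Coomassie-visible band without building any recognizable particles, and then electron microscopy has to come first. But your product sheet already shows this construct budding and forming shells in these cells. You are simply comparing yields of an established particle former.

1. Run the two reagents side by side on three separate days, matching cell number, DNA amount and medium volume. Include an empty-vector dish to reveal background bands.

2. Harvest, filter and pellet as you normally do, and resuspend everything in equal volumes.

3. Quantify the Gag bands on one gel against a dilution series of a current lot, staying within its linear range.

4. Divide the total cost of each preparation by the Gag recovered.

Switch if the new reagent is consistently cheaper per unit of product and the lots pass your normal fluorescence checks. Save fresh imaging for when you alter the protein or the expression system.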